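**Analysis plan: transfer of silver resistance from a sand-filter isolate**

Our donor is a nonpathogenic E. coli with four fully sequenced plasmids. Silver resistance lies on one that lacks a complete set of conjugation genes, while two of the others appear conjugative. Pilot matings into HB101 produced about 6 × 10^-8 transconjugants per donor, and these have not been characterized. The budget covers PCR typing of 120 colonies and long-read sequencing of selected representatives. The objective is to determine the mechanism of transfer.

**Allocation.** We will assign 29 colonies each to counterselectable HB101, DH5α and E. coli C, reserving the remainder for a fourth recipient should they disagree. Spending everything on HB101 could conceal routes, because recovery of rare products can depend on the recipient regardless of shared recA status. Four independent donor cultures will each supply all recipients.

**Primary analysis.** Colonies sampled across matings will be classified by gene and replicon content, separately by recipient. Within each, 29 independent colonies give a 95% chance of detecting a 10% class. Long reads will identify fusions and transpositions against the donor assembly.

**Second-round transfer.** Each class will be transformed into one plasmid-free host and mated into a reference recipient and its source recipient. A large increase will suggest rate-limiting rearrangement, estimated as initial frequency divided by the conjugative plasmid's own frequency.

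**Controls.** The original plasmid will be tested alone and with intact or transfer-defective helpers. Negative results will carry detection limits.

**Limitations.** Findings on recipient dependence vary between laboratories, so we will check it by comparing product classes, even where frequencies match. Proportions will not be interpreted as natural rates.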